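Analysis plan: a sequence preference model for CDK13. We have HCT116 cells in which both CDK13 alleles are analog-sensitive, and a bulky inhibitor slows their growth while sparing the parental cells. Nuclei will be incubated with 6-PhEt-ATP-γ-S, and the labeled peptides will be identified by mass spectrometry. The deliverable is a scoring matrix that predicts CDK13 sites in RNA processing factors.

The matrix needs many genuine sites. Growth inhibition does not establish that endogenous CDK13 will label enough of them, and a sparse list would give unstable residue frequencies.

1. We will first express tagged analog-sensitive CDK13 in the edited cells, confirm the increase by immunoblot, and verify cyclin K binding by immunoprecipitation.
2. We will label nuclei with 100 µM analog for two hours at 30°C. Parental nuclei with analog and overexpressing nuclei with ordinary ATP will be the negative controls.
3. We will alkylate aliquots with p-nitrobenzyl mesylate and compare thiophosphate ester blots with and without added kinase. Recovery may rise severalfold, but the evidence is narrow. If the knock-in alone labels strongly and specifically and recovers known substrates, we will omit the construct.
4. We will retain sites found in every replicate, with at least two replicates, and in neither control.
5. Each matrix entry will be log₂(residue frequency at that position/background frequency), with pseudocounts.

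Because excess kinase can label nonphysiological targets, we will refit using sites that decline after CDK13 or combined CDK12/13 inhibition at endogenous levels. Undetected sites will not serve as negative examples.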